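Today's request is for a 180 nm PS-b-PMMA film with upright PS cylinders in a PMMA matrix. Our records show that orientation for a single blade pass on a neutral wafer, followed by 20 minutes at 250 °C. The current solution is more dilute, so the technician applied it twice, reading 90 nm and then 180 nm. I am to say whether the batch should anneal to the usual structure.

The thickness doubled on the second pass, so the first coat probably survived. Each half may develop domains before the boundary disappears, and long heating need not undo that. I therefore cannot rely on our records, especially as PS cylinders can lie flat when layered.

I will anneal a lone 90 nm coat, read its orientation, and ask how two such layers would join. Upright cylinders could fuse end to end, but the buried boundary makes that uncertain. Before approving anything, I will compare annealed cross-sections from this batch and a one-pass 180 nm control.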